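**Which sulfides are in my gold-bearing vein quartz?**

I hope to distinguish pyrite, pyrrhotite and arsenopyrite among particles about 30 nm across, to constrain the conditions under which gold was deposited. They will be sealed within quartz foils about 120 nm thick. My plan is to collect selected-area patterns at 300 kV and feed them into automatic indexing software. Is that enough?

A quick match could name the wrong sulfide, because the software may fit quartz reflections and double-diffraction spots as if the particle produced them. That error would carry into your deposition conditions.

You may be able to remove those spots with the beam itself. Around greenalite and siderite in at least one chert, quartz is said to stop interfering at 200 or 300 kV while the inclusions still diffract. Whether sulfides in vein quartz behave that way is something to find out on a spare particle.

First record any host orientation or textures you need, as the change is irreversible. Choose a particle showing known sulfide spacings alongside quartz at low dose. Collect timed patterns with tilt and flux fixed, repeating at stepwise higher flux if necessary. Follow the sulfide's own reflections, and stop if they fade despite slight retilting, if spacings shift or new ones emerge, or if the quartz refuses to clear.

For each sulfide that comes through intact, give the software patterns recorded after the quartz has faded. For any other, give it low-dose nanobeam patterns from particles spanning a thinner foil.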